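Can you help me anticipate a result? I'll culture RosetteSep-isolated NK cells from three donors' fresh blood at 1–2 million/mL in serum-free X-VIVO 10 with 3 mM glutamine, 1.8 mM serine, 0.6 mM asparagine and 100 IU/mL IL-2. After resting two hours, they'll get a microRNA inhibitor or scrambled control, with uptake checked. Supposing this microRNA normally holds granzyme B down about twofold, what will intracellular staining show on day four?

My first question is whether these cells will still be healthy on day four. Conventional NK culture was worked out with serum, which quietly supplies albumin, iron delivery and growth support, so simply omitting it from a basal medium could leave me staining dying cells. But X-VIVO 10 was formulated for human blood cells without serum and supplies albumin, transferrin and insulin. The key survival signal for NK cells is a cytokine, provided here by IL-2, and the amino acids are ample. To obscure a twofold effect, deterioration would have to be severe or unequal between the arms. I expect only modest, similar losses, which a live-cell gate will handle.

I also wonder about timing. MicroRNA inhibition is commonly done in dividing cell lines, which replace their proteins quickly, whereas fresh NK cells divide little and already store granzyme B in granules. That old stock could dilute the effect at an early reading. However, four days in IL-2 drives substantial new synthesis, and slow division helps a stable inhibitor persist. Stored protein and incomplete inhibition should therefore trim the difference without erasing it.

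I expect the inhibitor-treated cells to stain more brightly for granzyme B than the scrambled controls, by roughly 1.5-fold to twofold, probably in the same direction in all three donors despite different baselines. Most blood NK cells are already positive, so the percentage positive should change little. I would read the result as the shift in median fluorescence of live NK cells within each donor.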